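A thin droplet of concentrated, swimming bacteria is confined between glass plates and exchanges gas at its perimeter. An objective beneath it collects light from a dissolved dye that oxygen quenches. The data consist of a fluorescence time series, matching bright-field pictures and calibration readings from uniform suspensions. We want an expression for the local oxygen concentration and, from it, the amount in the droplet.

Start with how the signal is made. For linear Stern–Volmer quenching, background-corrected intensity relative to the air-saturated standard is

F = T·F₀/[1 + (F₀ − 1)u],

where u = c/c_sat, F₀ is the anoxic standard's value, and T is light throughput relative to the standards. One measurement contains two unknowns, so we can recover u only where T is known.

Swimming keeps cells vertically mixed, as in a density-matched standard, so T ≈ 1. Cells deprived of oxygen stop and settle between dye and objective, lowering T by an unknown amount. A lower T is indistinguishable from a higher u. Uniform standards lack this sediment, and depth-averaged transmission may not capture its effect. The two regions must therefore be separated without using the dye.

First, balance diffusive supply, D·c_sat/L², against consumption, k·n, for diffusivity D, per-cell uptake k and density n. This gives L = √(D·c_sat/(k·n)). A radius above L predicts a core.

Second, delineate the dense core in bright field, verifying immotility under high magnification. Its boundary moves, so each frame needs its own outline.

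Third, exclude that area and report it as inferred anoxic. Where no core exists, nothing is excluded.

Fourth, average the remaining signal by distance from the perimeter, marking the dense interfacial band as uncertain because T may drop there too. Setting T = 1 yields

u = (F₀/F − 1)/(F₀ − 1).

Substitute an empirical calibration if the standards depart from linearity.

Finally, integrate u·c_sat over the shell's volume for the total.

Because oxygen enters only sideways, u should decline to about zero at the core, initially over a distance near L. Interfacial resistance permits u < 1 at the edge. The argument assumes impermeable plates and cells that stop because of anoxia and cannot swim without oxygen. Verifying the core directly takes a less scattering-sensitive measurement, such as dye lifetime.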